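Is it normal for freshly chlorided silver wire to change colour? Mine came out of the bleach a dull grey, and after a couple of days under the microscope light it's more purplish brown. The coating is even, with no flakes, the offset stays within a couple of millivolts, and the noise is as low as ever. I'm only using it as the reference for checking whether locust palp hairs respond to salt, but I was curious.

Yes, that's normal. Silver chloride is light sensitive, and the microscope lamp converts a little of the surface into tiny particles of metallic silver, which look purple or brown. It's the same chemistry that darkens photographic paper, and there is still plenty of silver chloride underneath.

An even coating, an offset within a couple of millivolts and low noise mean the electrode is working well, so carry on using it. Rinse it with distilled water after use and store it in the dark. It only needs rechloriding if the offset starts drifting, the noise rises or bare silver shows through, in which case clean it with fine abrasive paper, give it 15 to 30 minutes in bleach and rinse well.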